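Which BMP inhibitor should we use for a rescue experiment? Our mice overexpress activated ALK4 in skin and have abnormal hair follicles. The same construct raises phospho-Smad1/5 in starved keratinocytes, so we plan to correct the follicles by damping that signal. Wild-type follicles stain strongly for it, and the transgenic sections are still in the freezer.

Follicle staining comes from surviving native BMP signaling plus whatever ALK4 phosphorylates directly. Your starved cultures mainly reported the second contribution. Excess ALK4 may reduce the first by monopolizing shared type II receptors, so an inhibitor could deepen an existing deficit.

Before choosing a drug, stain those sections beside stage-matched controls, checking normally bright cells for loss and normally dim cells for gain. If signal falls, supply extra ACVR2A with and without the transgene. Restoration would favor competition for that partner, although increased ALK4 activity could also explain it.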